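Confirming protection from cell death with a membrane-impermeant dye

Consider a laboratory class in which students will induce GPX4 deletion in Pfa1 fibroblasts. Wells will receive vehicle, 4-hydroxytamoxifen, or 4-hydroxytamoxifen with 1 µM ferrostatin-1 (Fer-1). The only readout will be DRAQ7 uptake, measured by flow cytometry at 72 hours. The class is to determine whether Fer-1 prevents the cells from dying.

The controls an experiment needs depend on what it measures. When the endpoint is prostaglandin release, this Fer-1 treatment lowers the signal in healthy Pfa1 cells, and rescue must be assessed against the inhibitor alone. Supernatant oxylipin measurements also need cell-free medium, which contains lipids that living cells deplete. DRAQ7, however, stains the DNA of cells whose plasma membranes have failed. A lower prostaglandin baseline does not make a ruptured cell exclude dye, so the standard three groups answer this question.

Collect the floating cells from each well and pool them with the detached adherent cells, since discarding the supernatant would undercount death. Stain all samples for the same time, set the gate using unstained and deliberately killed cells, and apply it throughout. Calculate the percentage of DRAQ7-positive cells and compare the groups across independent cultures.

Nearly all unprotected, induced cells should be dead by 72 hours. If adding Fer-1 keeps the positive fraction near the vehicle value, conclude that it prevents death after GPX4 deletion.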